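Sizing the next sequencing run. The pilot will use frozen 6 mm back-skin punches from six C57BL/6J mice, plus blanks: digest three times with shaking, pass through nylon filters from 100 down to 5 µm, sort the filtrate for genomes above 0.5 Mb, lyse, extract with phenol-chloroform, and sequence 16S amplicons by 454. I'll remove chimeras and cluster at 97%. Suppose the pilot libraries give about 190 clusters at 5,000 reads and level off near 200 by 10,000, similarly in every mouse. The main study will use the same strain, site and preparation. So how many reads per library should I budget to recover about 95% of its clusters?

Reading sequencing depth from a rarefaction curve is a practice built largely on bacteria-rich material such as stool and soil. It assumes that template is plentiful, that the clusters come from the specimen, and that later libraries will resemble the one measured. Skin punches may lack the first two properties.

With scarce template, a plateau can reflect the few genomes that entered the PCR, and some clusters may come from reagents. The blanks will help identify the latter. Both effects limit what 200 clusters means biologically, but they would change the budget only if input or contamination shifted substantially between pilot and main study. Agreement across six mice and an unchanged preparation make that unlikely.

Filtering and sorting could also discard filaments, clumps, follicle-bound cells and bacteria ruptured by thawing. These losses may be considerable, and would matter for a census of the skin. The target here, however, is 95% of the clusters in each library. The pilot curve already includes the same losses, and extra reads cannot recover organisms removed before extraction.

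The pilot therefore transfers directly: 190 out of about 200 is 95%, so the budget is about 5,000 usable reads per library, counted after quality filtering and chimera removal. Raw reads should be scaled by the pilot's retention rate. If roughly 70% survive, for example, that means about 7,000 per library, with a little extra for uneven pooling.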